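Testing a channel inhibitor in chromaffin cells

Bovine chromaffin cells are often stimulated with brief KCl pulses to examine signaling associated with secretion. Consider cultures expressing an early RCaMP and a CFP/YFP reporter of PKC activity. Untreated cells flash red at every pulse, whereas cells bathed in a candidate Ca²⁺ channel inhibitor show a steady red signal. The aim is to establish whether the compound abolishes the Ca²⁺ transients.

A steady RCaMP signal cannot settle this, because its micromolar Kd can hide small transients. Co-express YC-Nano50, whose Kd is about 50 nM, with RCaMP in parallel cultures lacking the spectrally overlapping PKC reporter. Apply matched pulses with and without inhibitor, confirming that both indicators follow the untreated responses.

Reversible yellow/cyan rises that track the pulses and exceed buffer-exchange artifacts show that transients survive, although their size remains unknown. If both indicators stay flat, verify that YC-Nano50 is unsaturated at rest before reporting no detectable transients.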